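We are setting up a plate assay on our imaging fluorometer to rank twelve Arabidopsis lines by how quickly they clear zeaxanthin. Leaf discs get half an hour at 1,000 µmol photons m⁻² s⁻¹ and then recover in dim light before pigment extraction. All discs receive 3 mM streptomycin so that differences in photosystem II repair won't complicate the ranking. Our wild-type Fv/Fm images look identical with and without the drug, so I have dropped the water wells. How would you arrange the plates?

Put the water wells back, for every line. Discs with indistinguishable Fv/Fm images can still clear zeaxanthin more slowly in streptomycin. Making the epoxidase from a nuclear gene gives no guarantee, because the drug seems to act indirectly, perhaps through the repair block itself. Your ranking could therefore mix normal clearance with drug response.

1. Split discs from each dark-adapted plant between water and streptomycin, and infiltrate for one hour.
2. Allocate wells for harvest before illumination, immediately afterward, and at intervals through four hours at 10–20 µmol photons m⁻² s⁻¹.
3. Image each harvest after five dark minutes, then freeze those discs for HPLC.
4. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), compute percent de-epoxidation as 100 × (Z + 0.5A)/(V + A + Z).

Rank the lines by the decline in water, and report the paired drug effect separately. That effect has little independent support so far, so run a pilot plate and use its variance to choose enough plants to detect roughly ten percentage points.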